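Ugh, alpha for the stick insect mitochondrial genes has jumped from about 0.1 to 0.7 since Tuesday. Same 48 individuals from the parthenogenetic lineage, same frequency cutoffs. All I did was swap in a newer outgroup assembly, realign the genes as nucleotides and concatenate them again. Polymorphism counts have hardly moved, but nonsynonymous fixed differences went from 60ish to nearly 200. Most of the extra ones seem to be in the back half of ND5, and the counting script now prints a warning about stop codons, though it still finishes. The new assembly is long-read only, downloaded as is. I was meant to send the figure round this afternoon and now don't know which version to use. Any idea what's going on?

This is almost certainly a frameshift in the new outgroup's ND5. Unpolished long-read assemblies often gain or lose a base in homopolymer runs, and nucleotide alignment lets that disrupt the reading frame. Downstream codons are then miscounted, explaining the stops and extra fixed differences. Don't send the 0.7 version.

Translate the new ND5 by itself using the invertebrate mitochondrial code (table 5), and compare it with the old protein.

- If it turns to nonsense partway along, look for a one or two base indel there, probably in a run of As or Ts. Mask that codon and restore the frame, or correct it from reads if available.
- If it translates cleanly, the alignment or concatenation broke the frame. Look for gaps that aren't multiples of three, and check the gene boundaries and the script's genetic code.

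Either way, realign each gene with MACSE, which handles frameshifts, mask the flagged codons, and confirm that every length is divisible by three before concatenating. Check the other twelve genes too, since an error near a gene's end is easy to miss.

For a quick confirmation, drop ND5 from both versions, and the two alphas should roughly agree. If the repaired run isn't ready this afternoon, send Tuesday's figure, marked provisional. Afterwards, make that stop codon warning a fatal error.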